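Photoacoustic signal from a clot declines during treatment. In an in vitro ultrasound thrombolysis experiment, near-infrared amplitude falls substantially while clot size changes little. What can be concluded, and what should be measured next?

You can conclude that the clot's optical or acoustic response has changed, but not that it has dissolved. Amplitude depends on absorption, local fluence, thermal properties and acoustic transmission. The likeliest explanation is that ultrasound has ruptured or dislodged red cells, letting hemoglobin wash out while the fibrin network keeps its shape. Rupture alone can lower near-infrared amplitude in concentrated blood with no hemoglobin lost, possibly by reducing scattering, though whether clots do the same is uncertain. Cavitation bubbles could also block the signal, and oxygenation changes could lower it at wavelengths away from 800 nm. Heating usually raises it.

First, switch off the ultrasound and watch for several minutes at constant temperature, with pulse energy monitored. Recovery suggests bubbles, especially if B-mode shows fading bright echoes. A persistent fall at 800 nm, where oxygenation has little effect, supports hemoglobin loss or cell rupture in place.

Then sample the surrounding fluid, spin it down and measure hemoglobin in both supernatant and pellet to distinguish hemolysis from released intact cells. Assay the hemoglobin left in the clot too, since amplitude may overstate the loss. Measure blotted clot mass and, if a lytic drug is present, D-dimer for fibrin breakdown. Compare with sham, ultrasound-only and drug-only clots from the same blood.

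Hemoglobin release with little mass loss or D-dimer would indicate mainly red cell damage. Rising D-dimer and falling mass would indicate real lysis that the outline conceals. If it remains ambiguous, section the clots and stain for fibrin and red cells.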